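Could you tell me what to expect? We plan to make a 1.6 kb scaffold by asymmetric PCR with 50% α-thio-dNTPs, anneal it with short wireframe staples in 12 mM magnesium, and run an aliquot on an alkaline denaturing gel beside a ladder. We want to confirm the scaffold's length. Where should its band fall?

Near 1.6 kb is the natural guess, but such a forceful setting makes me pause, because overdoing a step can sacrifice what you meant to gain. Overnight hot lysis of blood spots, for instance, improves human DNA recovery while losing scarce malaria DNA, for unknown reasons.

In wireframes, the casualty is folding. Serum survival roughly doubles at 15–20% substitution, but assembly falters at 35%, even with extra staples, and is poor at 50%. Your particles may well misfold.

To mislead you, though, that would have to affect the readout. Alkali separates every strand, however it was folded, and the polymerase still makes scaffold at 50%. Run the gel as planned, chelating the magnesium with EDTA first as usual, and expect a band near 1.6 kb, with the staples far ahead.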